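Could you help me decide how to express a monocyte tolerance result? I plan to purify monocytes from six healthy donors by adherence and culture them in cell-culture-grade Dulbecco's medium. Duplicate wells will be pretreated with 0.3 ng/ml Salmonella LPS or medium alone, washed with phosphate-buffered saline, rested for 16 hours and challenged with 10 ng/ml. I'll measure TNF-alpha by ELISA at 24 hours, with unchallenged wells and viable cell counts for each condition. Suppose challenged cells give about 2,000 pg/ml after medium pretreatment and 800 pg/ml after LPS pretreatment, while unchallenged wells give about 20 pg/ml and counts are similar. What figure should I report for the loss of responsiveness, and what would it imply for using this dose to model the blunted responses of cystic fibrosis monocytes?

The obvious reading is a 60% loss of responsiveness, since 800 is 40% of 2,000, and subtracting the unchallenged background barely changes that.

Trace endotoxin in the reagents could distort this by stimulating or tolerising the controls. However, culture-grade reagents normally carry far less than your pretreatment dose, both arms share them, and your controls are quiet at rest yet respond about 100-fold. Similar counts also exclude cell loss as the explanation.

The straightforward reading holds. Calculate the reduction for each donor and report the mean, about 60%, with its confidence interval. Pretreatment with 0.3 ng/ml produces substantial partial tolerance, making it a reasonable model of the blunted TNF-alpha response in cystic fibrosis monocytes.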